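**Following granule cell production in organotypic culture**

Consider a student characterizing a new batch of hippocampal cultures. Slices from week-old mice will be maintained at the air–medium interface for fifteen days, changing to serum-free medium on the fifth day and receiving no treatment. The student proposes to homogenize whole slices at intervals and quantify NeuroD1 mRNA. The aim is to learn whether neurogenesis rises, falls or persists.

The appropriate transcript for this purpose is doublecortin (DCX). Although NeuroD1 staining, with an immature-cell co-marker, identifies individual progenitors in vivo, its whole-slice mRNA level is approximately constant in these cultures. Over the first week, meanwhile, the birth of granule cells declines roughly tenfold. The student would mistake a severe loss for persistence. The mechanism behind this mismatch has not been established.

The baseline must be tissue harvested immediately after cutting, because much of the decline in DCX occurs within three days. Further samples are taken near days 3, 7 and 15, each as replicate pools of four to six slices. With ribosomal protein S12 as the reference:

ΔCt = Ct(DCX) − Ct(S12)

Relative level = 2^−[ΔCt(day t) − ΔCt(day 0)]

Values near one-half at day 3 and one-quarter thereafter are typical. They understate the fall in cell production. Fresh age-matched tissue is needed to separate an effect of culture from ordinary maturation.

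The student should report the direction of the DCX curve, and use counts of newly born cells for any later claim about a treatment.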